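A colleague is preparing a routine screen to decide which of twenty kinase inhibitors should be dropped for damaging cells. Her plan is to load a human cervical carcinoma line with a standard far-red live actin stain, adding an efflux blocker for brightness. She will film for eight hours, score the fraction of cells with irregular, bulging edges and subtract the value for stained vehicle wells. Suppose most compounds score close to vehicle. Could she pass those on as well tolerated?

She could not, if the stain is SiR-actin and the blocker is verapamil. In live HeLa cells, the usual cervical carcinoma line, that combination produces actin aggregates and extensive blebbing as early as one hour. Her vehicle wells would then already show the feature she counts as damage. A harmful inhibitor could score close to vehicle simply because few smooth cells remain to be affected. Subtraction also assumes that the effects of stain and inhibitor add together, which she has no reason to expect. The shortlist would inherit both problems.

Dropping verapamil and diluting the stain is not enough. SiR-actin alone causes blebbing and aggregates in these cells within six hours at just 100 nM, and her movies last eight.

My recommendation is to change the label to SiR-XActin, which largely avoids these artefacts in HeLa cells. She should add it at 1 µM about two hours before filming, with no verapamil and no wash, and excite near 652 nm. The inhibitor and vehicle media should contain the same concentration of probe, and she should choose which compounds to drop from those movies.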